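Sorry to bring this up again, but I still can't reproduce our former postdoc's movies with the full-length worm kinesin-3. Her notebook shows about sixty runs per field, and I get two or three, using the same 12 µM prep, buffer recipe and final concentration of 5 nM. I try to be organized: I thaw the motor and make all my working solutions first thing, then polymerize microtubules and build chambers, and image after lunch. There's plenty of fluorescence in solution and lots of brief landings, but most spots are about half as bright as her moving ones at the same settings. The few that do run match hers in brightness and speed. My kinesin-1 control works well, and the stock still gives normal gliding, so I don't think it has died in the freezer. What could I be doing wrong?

The likeliest problem is that your motor sits diluted all morning. Some kinesin-3s form weak dimers that hold together at 12 µM but separate at nanomolar concentrations. That would explain your half-bright spots that land briefly, while the few surviving dimers run normally. Monomers can still drive gliding, and kinesin-1 is a stable dimer, so both controls would pass. She may simply have diluted just before imaging and never thought to write it down.

Prepare your microtubules and chambers first, keep the stock concentrated on ice, and dilute within a minute or two of imaging. To confirm the cause, compare these at 5 nM:

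- Image a morning dilution, which should give your usual two or three runs.
- Make a fresh dilution from that same thawed stock. If runs and brighter spots return, time spent dilute is the problem.
- Dilute a newly thawed aliquot immediately. If only this works, the stock is aging after thawing, so thaw it last.

Use low-binding tubes with about 0.5 mg/mL casein or BSA, and remake intermediate dilutions for every chamber.

If all three are poor, try adding 50 to 100 nM unlabeled motor, if you have some, to favor dimers without raising the background. Also ask her exactly how she diluted it. Making solutions ahead is normally a good habit, so this is an easy trap.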